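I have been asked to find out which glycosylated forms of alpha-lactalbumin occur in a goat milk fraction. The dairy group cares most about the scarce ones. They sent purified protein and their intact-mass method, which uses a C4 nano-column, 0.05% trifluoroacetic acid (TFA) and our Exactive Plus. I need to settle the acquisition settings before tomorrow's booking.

Enable All Ion Fragmentation at its minimum, 10 eV. TFA adducts would otherwise weaken my scarce forms and create false ones, and this collision-cell activation can reduce them about tenfold. My instinct was to raise in-source dissociation, but even 100 V may achieve nothing. Halving TFA or blending acids also leaves adducts. If separation permits, I will switch entirely to 0.05% difluoroacetic acid too, which should remove most of the remainder. Evidence across proteins is thin, so I will compare the +113.993 Da satellites and sialic acid loss with activation on and off.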